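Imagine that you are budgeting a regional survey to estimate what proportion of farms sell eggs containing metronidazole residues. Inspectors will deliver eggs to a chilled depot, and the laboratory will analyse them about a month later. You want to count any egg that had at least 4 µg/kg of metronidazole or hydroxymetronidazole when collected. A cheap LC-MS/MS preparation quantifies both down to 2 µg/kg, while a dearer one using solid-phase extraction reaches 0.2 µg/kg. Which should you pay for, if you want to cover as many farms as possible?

Every number in this survey has a history. The hen deposits the drug and its metabolite in the egg, the egg waits, and only then does somebody add internal standard and extract it. The instrument sees what survived the wait. Your deuterated standard was absent during that month, as was the drug in your freshly spiked control, so both can look perfect while the survey undercounts farms.

And chilling does not hold these residues. Over a month at four degrees, expect to keep only about two fifths of the parent and a quarter of the metabolite. At minus twenty, both last the month.

So your first purchase is freezer space. Have the eggs homogenised on arrival, a portion assayed for a baseline, and the remainder frozen that day in single-use tubes. Then the cheap preparation should do.

Suppose the depot cannot manage that. Your second step is to predict what will be left. Four times 0.40 is 1.6 micrograms per kilogram, and four times 0.25 is one. For another delay, you can raise each fraction to the number of months, although that assumes first-order loss, which has not been established.

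Third, set those predictions beside the limits, with room to spare. Both fall under two, so now you need the dearer preparation and can afford fewer farms.

Fourth, calibrate in egg matrix, within the validated range, from comfortably below one to above your highest expected starting level.

Fifth, test the forecast before committing the budget, because the evidence is slim, and concentration and homogenising may change the rate. Store egg from dosed birds, measure replicates against fresh standards, and divide by the initial value. Check any frozen storage beyond a month too.

Finally, publish measured concentrations with their storage times and temperatures. Our fractions are for planning only. They cannot tell you which chilled eggs originally exceeded four, or that a negative egg started clean. For the proportion you actually want, buy the freezer.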